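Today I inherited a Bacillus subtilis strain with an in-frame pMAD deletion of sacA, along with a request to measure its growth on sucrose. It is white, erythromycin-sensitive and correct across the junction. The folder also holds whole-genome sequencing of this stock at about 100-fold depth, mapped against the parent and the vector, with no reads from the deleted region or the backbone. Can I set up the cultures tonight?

A junction sequence describes only one locus. That matters when it is the sole evidence of gene loss, because pMAD construction can leave a copy of the target elsewhere, and I would then need PCR within the deleted sequence. Here, though, the whole genome has been read deeply. A displaced copy would have contributed reads matching sacA wherever it sat, and the deleted region has none. Another PCR would add nothing. I will accept the strain and start overnight cultures of it and its parent.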